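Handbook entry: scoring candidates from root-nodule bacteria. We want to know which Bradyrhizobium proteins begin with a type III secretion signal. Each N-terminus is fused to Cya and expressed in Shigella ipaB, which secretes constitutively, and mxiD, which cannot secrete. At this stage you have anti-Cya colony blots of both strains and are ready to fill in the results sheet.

Halos form when enough exported fusion accumulates around a colony. Secreted fusions can fall short, even when expressed.

1. Retest every halo-negative fusion in liquid cultures of both strains, because plates miss signals.
2. Immunoblot pellets and 25-fold concentrated supernatants to detect modest export.
3. Confirm that cAMP receptor protein stays cellular, excluding lysis, and that ipaB releases IpaD, proving secretion works.
4. Divide supernatant intensity by 25 for equal loading volumes, and compare with the pellet. Require a clear share released only by ipaB, because traces of abundant fusions establish nothing.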